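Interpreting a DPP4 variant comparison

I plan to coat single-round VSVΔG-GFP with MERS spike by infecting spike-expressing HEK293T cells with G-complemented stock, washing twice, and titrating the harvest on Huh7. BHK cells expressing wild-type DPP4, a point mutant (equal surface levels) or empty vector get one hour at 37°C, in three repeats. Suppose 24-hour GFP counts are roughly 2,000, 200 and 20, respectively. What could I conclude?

Two washes can leave some G-complemented input virus in the harvest, and those particles would enter BHK cells regardless of DPP4. The Huh7 titration would not distinguish them from spike-bearing particles. Your empty-vector wells, however, put a limit on this. G-mediated entry should be similar in all three conditions, so carryover and any other DPP4-independent background together account for only about 20 cells. That is 1% of the wild-type count and 10% of the mutant count, too little to change the interpretation.

Subtracting it gives roughly 1,980 versus 180, so the mutant supports about 9% of wild-type entry, an approximately elevenfold reduction. It remains a functional receptor, since its count is ten times background. Because surface levels are equal, the defect reflects how well the receptor works.

If the three repeats agree, you can conclude that the substitution strongly impairs, but does not abolish, MERS spike-mediated entry through DPP4 in these cells. Weaker spike binding is the likeliest explanation, although the counts measure entry as a whole.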